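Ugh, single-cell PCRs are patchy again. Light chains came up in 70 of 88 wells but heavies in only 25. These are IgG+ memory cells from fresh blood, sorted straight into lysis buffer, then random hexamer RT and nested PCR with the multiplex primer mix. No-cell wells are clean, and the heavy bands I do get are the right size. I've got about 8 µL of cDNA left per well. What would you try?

I'd suspect the heavy chain primers first. Your light chain recovery says sorting and RT mostly worked, while somatic mutations in memory cells often spoil V primer binding.

Take eight light-positive, heavy-negative wells and two successful ones. Repeat from 2 µL of cDNA with leader primers, whose targets are less mutated, and check that your reverse primers cover all IgG subclasses. Use 50 cycles per round, annealing about 3°C lower in the first. If bands return, run the rest.

If not, try smaller VH family pools to reduce primer competition, and add IgM and IgA reverse primers if your gate was loose. Reamplifying existing first-round products with different inner primers also costs no cDNA.

For future sorts, add an IgG-specific RT primer, or use template-switching 5′ RACE to bypass V primers.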